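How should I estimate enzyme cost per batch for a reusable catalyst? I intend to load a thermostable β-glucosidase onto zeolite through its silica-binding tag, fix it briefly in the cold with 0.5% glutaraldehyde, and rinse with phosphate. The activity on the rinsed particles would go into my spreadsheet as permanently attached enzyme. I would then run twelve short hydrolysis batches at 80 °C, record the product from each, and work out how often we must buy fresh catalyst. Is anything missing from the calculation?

Activity on rinsed particles comes from two populations: enzyme secured by crosslinks, and enzyme held only by its tag. Both survive pH 6 phosphate, so your starting figure adds them together. Betaine separates them by releasing the tag. With a short, cold 0.5% treatment, expect about half to be removable, so your entry for permanently attached enzyme would be roughly double the true amount. At 10% glutaraldehyde, there is no detectable elution.

Make the catalyst this way before costing it.

1. Combine about 20 µg of enzyme with 5 mg of zeolite per tube, then wash with 50 mM phosphate at pH 6. Set some aside uncrosslinked.

2. Resuspend the rest in 100 µL of 10% (v/v) glutaraldehyde per tube, made from 40 µL of 25% stock and 60 µL of buffer. Rotate at 4 °C for 1.5 hours.

3. Wash three times with 500 µL of buffer. Some clumping is normal.

4. Challenge a treated aliquot and the uncrosslinked sample with 100 µL of 1 M betaine at pH 6, three times for five minutes at room temperature. Assay eluates and particles. Proceed when the control releases its enzyme and the treated aliquot keeps it.

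5. Run your twelve batches, assaying particles and particle-free liquid against the starting activity. For early budgeting, allow for about half the activity remaining after a dozen short cycles at 80 °C.

Whether lightly crosslinked enzyme actually leaches in hot reactions has not been established. If you hope to save on reagent, run 0%, 0.5% and 3% beside 10% for a few real batches. Enzyme in the liquid points to too little, while total activity falling with dose points to too much.

Take the dose that leaves the most activity on the particles, and divide its preparation cost by the number of batches that meet your conversion target.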